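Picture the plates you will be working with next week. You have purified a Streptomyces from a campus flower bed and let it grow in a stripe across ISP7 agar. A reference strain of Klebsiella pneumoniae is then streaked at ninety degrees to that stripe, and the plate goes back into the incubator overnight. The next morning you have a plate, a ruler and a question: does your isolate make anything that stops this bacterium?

Most of you would measure the bare agar next to the stripe. That is fine when there is one clearing and normal growth beyond it. But sometimes the indicator grows right beside the producer and disappears farther out. We call this a paradoxical zone, or Eagle effect. Stop at the first growth, and you will write zero for an active isolate. So the habit I most want you to learn is to read the whole streak against a control.

First, adjust your indicator to 0.5 McFarland and spread it evenly with a swab. A small loop sheds fewer cells as it travels, which looks just like distant inhibition. Make the streaks as long as you can, about two centimeters apart, and mark both ends.

Second, do exactly the same on several plates of the same medium and age with no producer. They must grow evenly throughout, and the differences among them tell you how much thinning to ignore.

Third, after incubation, divide each test streak into normal, impaired and absent growth. Measure where each portion starts and ends from the producer's edge. Subtract start from end, and keep one total for complete inhibition and another for partial. You may say "inactive under these conditions" only when everything matches the control.

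Fourth, flag streaks that grow better near the stripe. Note whether that growth is confluent or made of separate colonies, which might be resistant variants. Keep those isolates and repeat with fresh inoculum, swabbing the other way. True inhibition returns at about the same distance, while depletion follows your hand. A dilution series of culture extract can help confirm an inhibitory compound.

The evidence here is narrow. The pattern is known for these organisms on ISP7, and elsewhere you must check your own plates. Induced resistance, precipitation and a limited active concentration range are all untested explanations, so claim neither a mechanism nor potency.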